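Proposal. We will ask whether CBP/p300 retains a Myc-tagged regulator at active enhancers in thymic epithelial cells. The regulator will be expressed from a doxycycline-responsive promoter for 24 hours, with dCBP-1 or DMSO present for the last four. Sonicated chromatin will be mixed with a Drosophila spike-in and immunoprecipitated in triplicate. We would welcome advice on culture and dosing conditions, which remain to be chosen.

Review. You are perturbing the machinery that supplies your readout. When a treatment speeds up a signal-generating step, the measurement reads high regardless of the underlying process. Gut organoids offer a likely example: microbial colonisation may increase the enzymes that light up a dye, making its export look weaker.

Your equivalent is the inducible promoter. Surprisingly, four hours of CBP/p300 degradation can raise transgene expression, though this rests on one line. At a shared inducer dose, added regulator could make up for poorer retention, and you would report no requirement.

Please specify equal protein, which your spike-in cannot deliver. Quantify nuclear regulator by immunoblot under the full schedule. If the arms differ, hold the DMSO arm near physiological expression and titrate doxycycline in the degrader arm to meet it. Find that dose yourselves, since another laboratory's won't necessarily transfer, and document matched abundance and CBP/p300 loss for each ChIP batch.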